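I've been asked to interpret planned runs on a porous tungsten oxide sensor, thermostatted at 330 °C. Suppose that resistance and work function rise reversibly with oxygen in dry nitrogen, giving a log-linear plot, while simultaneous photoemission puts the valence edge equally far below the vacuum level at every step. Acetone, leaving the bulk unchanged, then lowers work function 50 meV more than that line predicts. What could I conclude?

Most people would ask whether switching gases cools the film, but the thermostat takes care of that.

More interesting is that the reference treats one quantity, electron affinity, as fixed, and a fit hides any neglected process in whatever it may adjust. Isotope effects fitted to microbial incubations can wander this way, probably by absorbing unmodelled oxygen exchange with water.

Here that would require oxygen to alter affinity. Molecular adsorption possibly does so on flame-made, undoped γ-WO3, whose oxygen plot can reverse direction and calibrate nothing. But a constant distance from valence edge to vacuum, with the same band gap, means constant affinity. There would be no dipole term for my slope to swallow.

I'd therefore use the oxygen line as usual, and report that acetone lowers electron affinity by about 50 meV, with band bending supplying the rest of its response.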